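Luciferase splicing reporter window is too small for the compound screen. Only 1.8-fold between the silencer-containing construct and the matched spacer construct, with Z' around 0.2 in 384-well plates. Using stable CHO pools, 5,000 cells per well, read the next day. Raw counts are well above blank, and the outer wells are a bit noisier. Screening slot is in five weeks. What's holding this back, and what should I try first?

The small window is probably the main limit. At your implied CV of about 8%, threefold would give a Z' above 0.5.

First, run RT-PCR on both pools. If splicing also differs only twofold, strengthen the silencer with tandem copies, or weaken the regulated splice site if both constructs mostly use it. Compare designs transiently this week. Include a few unrelated spacers of the same length, since yours could contain a short silencing motif that narrows the window. If the RNA difference is much larger, suspect unequal expression between pools or luciferase made from the wrong isoform. Normalize to a co-expressed luciferase, and check reading frames and downstream start codons.

Meanwhile, rest plates for 30 minutes at room temperature after seeding, equilibrate before reading, and recalculate Z' without the outer two rows and columns.

Five weeks is tight for clones, so fall back on screening inner wells in duplicate.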